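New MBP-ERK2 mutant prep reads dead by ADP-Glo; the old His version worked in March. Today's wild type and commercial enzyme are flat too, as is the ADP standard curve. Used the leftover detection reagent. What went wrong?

My best bet is that the leftover Kinase Detection Reagent has gone off. The ADP standards need no kinase, so a flat curve puts the fault in the detection, and today's plate tells you nothing about your mutant or the MBP tag.

In order of likelihood, I'd consider these causes:

1. The detection reagent has lost activity. Once reconstituted, it suffers from warm storage and repeated thawing, so leftovers from March are suspect. Also check that the bottle wasn't just buffer with no substrate added. Either way, reconstitute a fresh vial.
2. A reagent was skipped or swapped. Add one volume of ADP-Glo Reagent for 40 minutes, then two volumes of Detection Reagent for 30 to 60 minutes, all at room temperature.
3. The reader was set up wrongly. Use luminescence with no emission filter, 0.5 to 1 second integration and a white plate, and confirm that it read the right wells.
4. ATP depletion failed, which only fits if everything is flat and high. Use fresh ADP-Glo Reagent, and check that your buffer contains magnesium.

The quickest test is to add old and fresh detection reagent to separate wells of 10 µM ATP, with buffer blanks, leaving out the depletion step. Read after ten minutes. If only the fresh one glows, you have your answer. If neither does, check the reader. If both do, the luciferase works, but the old reagent may no longer convert ADP to ATP, so repeat the comparison with ADP. If that also works with both, look at the order of additions and the depletion step.

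Before using more protein, run a freshly made standard curve alone, and open a new kit if it stays flat. Once it is linear, repeat the mutant alongside wild type, commercial enzyme and a no-enzyme control. Keep the prep in frozen aliquots meanwhile, and store the new detection reagent in single-use portions at -20 °C.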